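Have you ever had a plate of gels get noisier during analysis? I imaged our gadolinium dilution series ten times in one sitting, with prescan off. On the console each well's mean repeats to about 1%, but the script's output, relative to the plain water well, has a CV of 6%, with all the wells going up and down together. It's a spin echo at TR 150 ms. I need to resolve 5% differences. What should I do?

My best bet is that the script is dividing by a noisy water value, so for this sitting, compare the raw well means. A reference cancels changes in scanner scaling, but with prescan off there's little to cancel, and dividing adds the reference's own scatter. Plain water has a T1 of around 3 seconds, so at TR 150 ms it gives only about 5% of its full signal. Any error in that dim well moves all the ratios together.

However, if water also repeats to 1% on the console, the ratios should vary by only about 1.4%, so the script must be measuring it differently. Print its raw means and pixel counts for all ten images, compare them with the console, and overlay the ROIs. I'd check these in order:

- The water ROI may be tiny or misplaced, since automatic detection struggles with dim wells. Use fixed circles covering the central half to two thirds of each well's diameter, in a slice clear of the meniscus and base.
- The script may subtract a noisy background value, which affects the dimmest well most. Turn that step off.
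- The import may be altering the values. Read the original DICOMs as floating point, apply any rescale slope and intercept, and avoid 8-bit exports.

For a quick confirmation, divide by a bright gadolinium well instead. If the CV falls to 1 to 2%, the water value is responsible, and you can probably use your existing scans.

Raw means are comparable only while gain, coil and image scaling stay fixed. If you need comparisons across sessions, use the average of three or four reference wells doped to a T1 of roughly 200 to 400 ms. If the reference must be water, average it over all ten scans. For relaxivity or concentration, measure T1 by inversion recovery.

At 1% per raw mean, a difference between two wells varies by about 1.4%, and averaging four repeats gives about 0.7%, comfortably enough for 5% differences. Scatter replicate wells across the plate and scan it once rotated by 180 degrees, because coil shading can exceed 5% while repeating perfectly.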